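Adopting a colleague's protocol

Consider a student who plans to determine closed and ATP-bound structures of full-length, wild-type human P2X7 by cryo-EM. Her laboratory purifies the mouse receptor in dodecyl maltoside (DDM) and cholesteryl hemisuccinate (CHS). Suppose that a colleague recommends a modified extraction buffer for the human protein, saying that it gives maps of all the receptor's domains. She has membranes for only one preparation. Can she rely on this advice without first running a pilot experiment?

She can, provided that the recommended buffer contains 40 mM DDM and about 17 mM CHS Tris salt. For wild-type human P2X7, this extraction yields maps containing the cytoplasmic domain in both the apo closed and ATP-bound open states. Her protein, detergent and states all match, so no pilot is needed.

Experience with rodent receptors is an incomplete guide here. Human P2X7 solubilized and purified with little CHS can sort into two particle classes. Their extracellular and transmembrane regions are almost identical, but only one shows the cytoplasmic cap, C-cys anchor and ballast. Mouse and rat receptors do not share this difficulty. Whether a shortage of CHS causes it is unsettled, and 17 mM is a working amount that may be neither the minimum nor the best. Neither question prevents her from using it.

The procedure is as follows.

1. Homogenize the membranes in Tris-buffered saline containing 15% glycerol.
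2. Solubilize at final concentrations of 40 mM DDM and about 17 mM CHS Tris salt, or roughly 20 and 10 mg/mL. This approximately doubles the 8 mM CHS used for mouse and is the only change. A ready-made 5:1 or 10:1 blend would deliver far less.
3. Affinity purify in Tris-buffered saline at pH 8.0 containing 5% glycerol, 1 mM DDM and 0.2 mM CHS.
4. Finish by size exclusion in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM, omitting CHS.

During processing, she should assess the cytoplasmic density itself, since bound CHS is visible in the apo state but not in the open state. Should that density be weak, a gel will check for proteolysis, and focused 3D classification will separate out complete particles for refinement.

She should therefore commit her membranes to the 17 mM extraction and prepare grids of both states.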